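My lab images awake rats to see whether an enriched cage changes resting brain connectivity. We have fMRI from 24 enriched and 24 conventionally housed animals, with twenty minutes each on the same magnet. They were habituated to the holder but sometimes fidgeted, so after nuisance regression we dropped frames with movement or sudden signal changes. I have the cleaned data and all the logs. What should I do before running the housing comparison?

Most people would begin by correlating connectivity with each rat's mean displacement and accept a flat result. After scrubbing, that is incomplete. The fidgets are gone from the average, but a restless rat still supplies fewer frames, and its estimates may be noisier or biased.

Add the number of dropped frames and the proportion retained to your checks. Your sessions are equally long, so these two will agree. Across rats, correlate each measure with all connections among a fixed random set of grey matter voxels. Build a null by permuting that measure between animals, and look for more than 95% overlap between the real and permuted correlation densities.

Should any measure fail, reassess denoising and examine individual rats for damaged images, failed registration or extreme motion or data loss. Recheck everything after each change, and prefer better denoising to discarding many animals. Lock the sample before analysing housing, and report overlaps before and after exclusions. The threshold is a convention borrowed from human imaging, so inspect the plotted distributions too.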